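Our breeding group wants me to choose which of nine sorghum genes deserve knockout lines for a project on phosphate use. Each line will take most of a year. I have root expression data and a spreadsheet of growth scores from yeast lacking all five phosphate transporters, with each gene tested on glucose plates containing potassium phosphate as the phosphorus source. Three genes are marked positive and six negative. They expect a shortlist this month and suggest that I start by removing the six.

Each score arose from asking one protein to supply a yeast cell's entire phosphorus demand. The negatives could therefore include weak transporters, and I should retest them before cutting any.

I will pregrow the strains with 1 mM glycerol-3-phosphate (G3P), which sustains the mutant, then wash them and withhold phosphorus for four hours. Starting at an OD₆₀₀ of 0.5, I will spot tenfold dilutions on 0, 0.1, 1 and 10 mM phosphate, each with and without 1 mM G3P added after cooling. Every plate gets empty-vector, known-transporter and wild-type controls. At 28°C, I will allow about three days with G3P and up to six without.

A gene stays under consideration if it outgrows the neighboring empty vector in a phosphate-dependent way. An equal lead on G3P alone will not qualify.

Support for this approach is thin, so I will verify growth and phosphorus content in replicated liquid cultures containing 1 mM of both sources. Then I will weigh root expression, remembering that activity in yeast cannot establish a role in sorghum.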